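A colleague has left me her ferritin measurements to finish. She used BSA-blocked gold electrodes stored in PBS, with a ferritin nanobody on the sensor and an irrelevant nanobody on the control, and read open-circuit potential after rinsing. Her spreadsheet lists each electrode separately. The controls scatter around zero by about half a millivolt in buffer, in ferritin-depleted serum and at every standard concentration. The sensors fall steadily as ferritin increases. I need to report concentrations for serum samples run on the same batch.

Can I trust the subtraction? It goes wrong when a nanobody control looks quiet in buffer but changes potential after contact with protein, which can happen despite BSA and thorough rinsing. If I had only buffer blanks, I could not exclude that. If the controls had moved, I would try overnight conditioning in dilute lysozyme and repeat the measurements.

Her controls have already met protein, though. They saw depleted serum and the whole ferritin range, and scattered no more than they did in buffer. The concentration dependence belongs to the sensors. This batch has no control shift to suppress, so her preparation stands.

I will take each electrode's change from baseline, subtract the paired control and fit the standards. The detection threshold goes three standard deviations below the mean of the protein-exposed controls, since binding lowers the potential. Then I will interpolate the unknowns that fall within the calibrated range, correct for dilution and report the concentrations with their replicate uncertainty, keeping each sample's control reading beside its result.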